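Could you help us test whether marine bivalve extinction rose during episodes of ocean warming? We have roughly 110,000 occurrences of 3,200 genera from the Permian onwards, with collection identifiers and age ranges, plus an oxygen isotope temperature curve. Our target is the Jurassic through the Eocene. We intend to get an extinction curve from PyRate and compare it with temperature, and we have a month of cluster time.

A rushed analysis could compare temperature with an extinction curve from chains that never converged. Thousands of genera push you towards Gibbs sampling, and it is natural to add -mG for Gamma variation in preservation among lineages. Together they can produce steady-looking runs with widely different preservation rates. Preservation determines how far a genus is inferred to outlive its last fossil, so errors could move extinctions relative to your warming episodes. Nobody has established a typical size or direction for the error, so prevent it at the outset.

1. Keep the records before the Jurassic and after the Eocene to limit edge effects. Build ten datasets with randomised ages, giving all fossils in a collection the same draw.
2. Let -PPmodeltest choose the preservation model, with any shifts at stage boundaries. Add -pP 1.5 0 to estimate the prior's rate. That gamma prior is distinct from -mG.
3. Run Gibbs with -mG switched off. This is the decision that matters most. Begin at 10 million iterations with 10% burn-in, and lengthen until all effective sample sizes are above 200.
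4. Plot the ten preservation histories together before merging anything. If some bins differ greatly, launch independent chains on one set of ages. Disagreement there points to nonconvergence, which merging would pass off as dating uncertainty.
5. Analyse a few families with both Gibbs and Metropolis-Hastings. Their rates and times should sit almost on the one-to-one line.
6. Recover the resolution that Gibbs loses in diversification rates by exporting each replicate's mean origination and extinction times with -ginput. Give LiteRate 200 million iterations initially, verify convergence, and merge after burn-in.

Only then bring in temperature. Say in the paper that lineages share the same preservation rates. Matching samplers cannot show that this is harmless, and aragonitic and calcitic shells do preserve differently, so also try -mG with Metropolis-Hastings on smaller subsets.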